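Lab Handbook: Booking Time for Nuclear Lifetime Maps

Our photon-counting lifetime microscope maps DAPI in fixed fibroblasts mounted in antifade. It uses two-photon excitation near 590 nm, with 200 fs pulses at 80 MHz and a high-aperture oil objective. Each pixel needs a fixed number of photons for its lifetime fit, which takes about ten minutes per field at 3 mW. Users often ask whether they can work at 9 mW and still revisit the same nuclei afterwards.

A lifetime map accumulates photons while dye is gradually destroyed, so its bleaching cost is the fading rate multiplied by the time needed to reach the target count.

1. Expect 3–9 times faster fading at 9 mW. The customary cubic rule gives 27, but it belongs to other dyes. Mounted DAPI excited this way has an exponent above 1 and no greater than 2.
2. Divide by the signal gain, because brighter fields finish earlier. With a signal exponent near 1.7, the gain is up to 6.5, leaving total bleaching about level, at 0.5–1.4 times.
3. Measure the actual gain, since DAPI may saturate above roughly 7 mW. If it is only fivefold, allow for 1.8 times the bleaching. Keep count rates within the detector's limit.
4. Record initial fading rates on fresh fields at 3, 6 and 9 mW, because these estimates rest on little evidence. Choose the quickest setting with acceptable fading rate divided by signal.
5. Compare maps at equal counts, since damage could alter lifetimes. Measure again for another wavelength, mountant, dye or pulse regime, or for live cells, as the exponents may change.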